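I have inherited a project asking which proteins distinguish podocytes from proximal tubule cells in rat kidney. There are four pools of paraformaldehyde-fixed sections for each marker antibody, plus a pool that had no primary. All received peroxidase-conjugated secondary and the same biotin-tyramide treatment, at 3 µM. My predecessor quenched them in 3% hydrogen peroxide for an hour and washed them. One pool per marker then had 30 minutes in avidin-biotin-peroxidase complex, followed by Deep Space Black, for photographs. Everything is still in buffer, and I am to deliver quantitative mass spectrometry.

My first instinct is to run only the pale pools, since avidin could be covering the biotin in the black ones. But going from four replicates to three raises my standard error by about 15% and widens the 95% interval between cell types by about 30%. The biotin is covalently attached, and hot detergent probably unfolds the avidin and exposes it again. I will process all four pools per marker.

1. I will record which pools were stained and keep every pool separate, including the control.
2. I will sonicate in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. I must not soften this step, because I cannot assume that gentler lysis works.
3. I will clarify, measure protein, match the inputs, reduce and alkylate.
4. After diluting to 2% SDS, I will capture on streptavidin beads, wash, and digest on the beads.
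5. Each digest will get its own randomized tandem mass tag channel.
6. Before normalizing, I will compare total signal in stained and unstained channels.
7. I will use principal component analysis and a clustered heatmap to see whether each black pool sits with its own cell type.
8. Within each cell type, I will compare stained-to-unstained log ratios with the ratios between unstained pools.

If the black pools fall within ordinary scatter, they stay. If they shift consistently beyond it, I will add a staining covariate or drop them. Having one in each group keeps staining from being confounded with cell type.

The support for this is thin and comes from mouse brain at milligram protein inputs, so I need those last three checks before trusting it in kidney, especially if my yields are low. Small effects on individual proteins could still escape me. I must also look up the source animals, since pools from one rat are only technical replicates.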